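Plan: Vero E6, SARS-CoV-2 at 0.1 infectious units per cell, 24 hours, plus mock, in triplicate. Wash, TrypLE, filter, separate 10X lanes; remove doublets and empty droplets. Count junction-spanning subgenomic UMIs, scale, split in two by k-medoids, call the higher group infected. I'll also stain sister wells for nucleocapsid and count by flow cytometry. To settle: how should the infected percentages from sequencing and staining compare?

The two percentages should agree closely, allowing for ordinary variation between sister wells. Both may be well above the roughly 10% infected by the inoculum, because 24 hours allows further rounds of spread in Vero E6.

The clustering could mislead if stray RNA made uninfected cells look positive, or if infected cells yielded too few junction reads. Either would require the two groups' counts to overlap substantially. Productively infected Vero cells devote a large share of their mRNA to virus, so even the minority of molecules read across a junction should give a clear signal at normal depth. Background per droplet is typically orders of magnitude lower, especially after washing, and splitting into high and low groups tolerates a few stray UMIs. The mocks have their own lanes and should be essentially blank.

Nucleocapsid is translated from an abundant subgenomic RNA, so both assays pick out cells with established replication. Cells infected in the last few hours may be missed by both, which leaves the comparison largely unchanged.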